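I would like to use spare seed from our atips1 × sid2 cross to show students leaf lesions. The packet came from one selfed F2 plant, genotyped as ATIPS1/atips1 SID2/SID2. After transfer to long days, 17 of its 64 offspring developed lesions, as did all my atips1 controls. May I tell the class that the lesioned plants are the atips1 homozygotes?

Yes, you may. A clean majority needs a second look when sid2 is segregating in an atips1 background, because even one sid2 copy can prevent lesions. Your parent plant had two functional SID2 copies, so its offspring inherited no such suppressor.

Read the family as ordinary segregation of one recessive mutation. A quarter of 64 is 16, which agrees well with your count, and the controls show that induction worked. The lesioned plants are atips1 homozygotes, and about two thirds of the clean ones should be carriers.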